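Dear Tomas,

Give the denoiser ICA-AROMA the same brain scan twice, and it can remove different components, because it begins at random. The differences can overturn a ranking of pipelines, yet resampling people within one run never exposes them.

Antibody modellers meet something similar. A binding score averaged over one program's structures may perform quite differently on another's, possibly because one program's models share errors. In both fields, piling up repeats leaves the decisive choice untested.

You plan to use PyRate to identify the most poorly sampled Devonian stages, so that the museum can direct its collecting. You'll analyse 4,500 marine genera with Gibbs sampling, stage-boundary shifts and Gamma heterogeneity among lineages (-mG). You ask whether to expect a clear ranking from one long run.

All your draws would come from one chain, and more of them won't reveal what it fails to visit. Its start matches the denoiser's seed, and its draws match one builder's structures. The ranking may look clear, with rates wrong in either direction, and send collectors to the wrong rocks.

With thousands of genera, Gibbs plus -mG can leave each replicate apparently converged on very different preservation rates, probably owing to poor mixing. Averaging reruns, as imagers do, won't repair that. Leave out -mG, whereupon Gibbs closely reproduces Metropolis-Hastings, and tell the museum that lineage differences are ignored. Run ten age-randomised replicates until all effective sample sizes exceed 200, and rank the stages only if their rates agree.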